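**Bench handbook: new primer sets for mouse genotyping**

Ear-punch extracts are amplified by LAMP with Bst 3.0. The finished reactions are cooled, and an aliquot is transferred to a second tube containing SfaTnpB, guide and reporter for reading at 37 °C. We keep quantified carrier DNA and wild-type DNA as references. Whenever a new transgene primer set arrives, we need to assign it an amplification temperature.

1. **Use the ordinary LAMP range.** Unusually cool incubation is useful when a moderately heat-tolerant nuclease must work inside the amplification reaction, where its activity matters more than yield. Our SfaTnpB meets the product only afterwards, at 37 °C, so it places no limit on the first incubation.

2. **Run replicates from 60 to 65 °C.** Include carrier DNA, wild-type DNA and water at each setting, because primer sets differ in both speed and background.

3. **Follow amplification with an intercalating dye.** Shortlist temperatures giving early positives and clean negatives. The dye is a suitable guide because this stage only has to make the correct product.

4. **Test the shortlist on diluted carrier DNA.** Choose the temperature that consistently amplifies the lowest input in the allotted time, since ear punches vary in DNA yield.

5. **Read those products with SfaTnpB as usual.** Guide-dependent signal confirms that the intended target was amplified. Open tubes away from the setup bench to limit carryover.

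6. **Check animals already genotyped by PCR.** Agreement shows that the setting works on real extracts.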